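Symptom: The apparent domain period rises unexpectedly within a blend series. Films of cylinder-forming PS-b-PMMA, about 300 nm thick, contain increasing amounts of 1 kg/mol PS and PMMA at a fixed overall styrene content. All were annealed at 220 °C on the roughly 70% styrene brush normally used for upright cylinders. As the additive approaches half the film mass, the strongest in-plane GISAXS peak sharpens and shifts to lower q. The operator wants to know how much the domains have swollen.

The telling detail is the large load of very short homopolymer on a brush chosen for neat copolymer. Expect these cylinders to lie horizontally. Short chains probably collect at the substrate because chain ends favor a hard wall, and horizontal cylinders let the PS matrix and its homopolymer cover the PS-rich brush. That enrichment is inferred, so verify the orientation directly.

Start at the lowest loading and follow the primary peak position, q*, through the series, without assuming that the brightest peak is the same reflection each time. Below a homopolymer mass fraction of about 0.2, expect poorly ordered, randomly oriented cylinders, whose ring locates q*.

Next, compare the dominant in-plane peak at high loading with that trend. A position near (√3/2)q* indicates horizontal cylinders. In that case, divide the observed position by 0.866 and calculate the period as 2π/q*. Skipping this step inflates the period by about 15%. Attribute only the remaining change to swelling.

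Finally, image a cross section to see whether the orientation persists to the substrate.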